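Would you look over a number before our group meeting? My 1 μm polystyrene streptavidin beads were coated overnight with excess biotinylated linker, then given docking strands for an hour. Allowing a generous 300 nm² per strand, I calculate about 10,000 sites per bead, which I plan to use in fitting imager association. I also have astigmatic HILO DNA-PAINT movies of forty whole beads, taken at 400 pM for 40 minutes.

Presenting 10,000 could overstate the usable sites ten- to a hundredfold. Beads made this way can show only hundreds, about a thousandth of nominal capacity, though the evidence is limited to one product. Let your movies decide. Link consecutive detections into single binding events and total them for each bead. Then simulate your acquisition across candidate site numbers, and assign each bead the number that predicts its total. With k_on = 10⁶ M⁻¹ s⁻¹, each site averages 0.96 events, so sites should roughly equal events. Hold that on-rate fixed in your fit.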